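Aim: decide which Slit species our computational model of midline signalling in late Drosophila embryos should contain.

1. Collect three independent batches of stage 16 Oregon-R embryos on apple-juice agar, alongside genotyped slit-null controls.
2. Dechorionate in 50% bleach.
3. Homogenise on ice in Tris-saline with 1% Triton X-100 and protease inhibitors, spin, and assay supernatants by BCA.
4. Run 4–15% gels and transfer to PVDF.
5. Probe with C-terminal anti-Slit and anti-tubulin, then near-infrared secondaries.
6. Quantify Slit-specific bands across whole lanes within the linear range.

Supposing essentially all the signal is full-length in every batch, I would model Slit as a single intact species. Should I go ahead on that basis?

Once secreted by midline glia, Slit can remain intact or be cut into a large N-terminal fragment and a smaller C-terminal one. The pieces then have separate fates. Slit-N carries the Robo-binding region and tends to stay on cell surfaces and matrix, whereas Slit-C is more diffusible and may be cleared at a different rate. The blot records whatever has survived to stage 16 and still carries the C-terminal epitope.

To reach the gel, it must also dissolve in cold Triton and stay in the supernatant. Do the intact protein and Slit-C do so equally? Nothing here tests that, and a fragment that diffuses in culture need not be soluble in an embryo. If matrix holds Slit-C while detergent releases intact precursor from cells, the spin discards the evidence of cleavage. All three batches would agree, and neither the nulls nor tubulin would expose the loss. Recovery may differ between labs, so it needs checking in this preparation before a missing band is attributed to rapid clearance or lack of cleavage.

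I would not adopt the single-species model yet. I would add an N-terminal antibody, checked against the nulls, and run the pellet, extracted in hot SDS, beside the supernatant in equal embryo equivalents. If either fragment is substantial, the model needs cleavage.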